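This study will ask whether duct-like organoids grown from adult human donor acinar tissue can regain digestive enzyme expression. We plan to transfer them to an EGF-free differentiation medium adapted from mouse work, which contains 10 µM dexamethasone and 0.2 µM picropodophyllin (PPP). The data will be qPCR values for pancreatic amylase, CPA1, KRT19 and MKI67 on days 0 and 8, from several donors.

Drug schedule will be the primary factor in the analysis. In expanded mouse acinar organoids, four days with these drugs followed by four without strongly induces enzyme mRNA, while eight days of exposure forfeits that late rise. This advantage is not established in human cells, but testing continuous exposure alone could lead us to underestimate their capacity to recover.

Each donor preparation will therefore be split into three arms, matched for vehicle and feeding. One will receive base medium alone, one both drugs until day 4, and one both drugs until day 8. All other supplements will remain throughout.

The endpoints will be the changes in amylase and CPA1 mRNA from day 0, compared within donors. Declines in KRT19 and MKI67 will not count as maturation, since both fall under either schedule in mouse cultures. The analysis will rank schedules without identifying a mechanism.

If neither treatment exceeds base, we will review passage, expansion medium, genotype and drug activity. If continuous treatment exceeds base and at least equals withdrawal, we will retain it. If withdrawal wins across donors, we will adopt it.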